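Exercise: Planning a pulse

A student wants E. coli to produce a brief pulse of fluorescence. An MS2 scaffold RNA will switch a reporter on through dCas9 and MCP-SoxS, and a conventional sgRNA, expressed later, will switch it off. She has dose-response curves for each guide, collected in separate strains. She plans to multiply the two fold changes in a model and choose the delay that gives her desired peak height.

**1. Why might the predicted peak be too high?**

Multiplication assumes that the guides act independently, but they share dCas9. The conventional sgRNA apparently wins that contest and can suppress activation without binding any DNA. When both guides address one gene, leak alone may nearly erase the rise, whatever delay she chooses.

**2. What must change before she fits the model?**

Above all, she should give the off guide the same MS2 scaffold as the on guide. Position then decides function. Binding about 81 bases before the transcription start activates, whereas binding after the promoter represses in spite of the recruited SoxS. She should keep expression moderate, minimise leak, provide MCP-SoxS for both guides and collect new curves in the combined strain.

**3. How can she tell whether those curves are usable?**

Findings vary among laboratories, so she needs her own test. She should measure all four on/off induction combinations, confirm repression, and repeat with an off guide that has nowhere to bind. Inducing that control should not reduce activation. If it does, she should lower off-guide expression and retest.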